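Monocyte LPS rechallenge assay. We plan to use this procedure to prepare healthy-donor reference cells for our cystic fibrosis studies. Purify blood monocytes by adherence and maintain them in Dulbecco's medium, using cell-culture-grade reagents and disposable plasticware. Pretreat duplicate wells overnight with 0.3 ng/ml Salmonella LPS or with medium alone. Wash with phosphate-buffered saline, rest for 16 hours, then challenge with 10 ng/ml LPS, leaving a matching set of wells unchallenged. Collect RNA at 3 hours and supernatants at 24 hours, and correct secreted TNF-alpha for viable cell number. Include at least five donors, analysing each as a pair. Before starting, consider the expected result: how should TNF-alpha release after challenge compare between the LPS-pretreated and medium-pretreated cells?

I start with what the first exposure does. Human monocytes are very sensitive to LPS, and 0.3 ng/ml overnight should activate TLR4 and induce feedback, including IRAK-M, A20 and repression at the TNF promoter. That state normally outlasts a wash and a 16-hour rest. Could such a low dose prime them instead? Priming is mainly associated with much lower exposures, around the low picogram per millilitre range. Assuming the usual serum supplement supplies LPS-binding protein, I would put 300 pg/ml on the tolerising side.

I also wonder whether stray endotoxin could tolerise the medium controls and erase the contrast. It would need to approach the deliberate dose in activity, probably tens to hundreds of picograms per millilitre. Cell-culture-grade reagents and disposable plastic usually contribute a few at most, so that seems unlikely. Substantial contamination would also tend to show as raised TNF in unchallenged wells or a feeble response in challenged controls. Adherence causes some transient activation, but both arms share it.

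I therefore expect the LPS-pretreated cells to release clearly less TNF-alpha after the 10 ng/ml challenge than the medium-pretreated cells, which is ordinary endotoxin tolerance. My rough estimate is a reduction of half or more, varying in depth between donors, with lower TNF mRNA at 3 hours and little secretion in unchallenged wells. The procedure is suitable for preparing the healthy reference cells as planned.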